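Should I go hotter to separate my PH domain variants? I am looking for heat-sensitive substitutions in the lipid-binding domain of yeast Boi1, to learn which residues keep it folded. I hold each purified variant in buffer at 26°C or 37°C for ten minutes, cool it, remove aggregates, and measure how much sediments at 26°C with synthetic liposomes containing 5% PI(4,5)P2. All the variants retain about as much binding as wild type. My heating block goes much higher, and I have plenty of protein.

Yes, raise the temperature until the variants separate from wild type.

Going hotter can mislead in a growth screen, because living cells respond to heat. Some full-length boi1 mutants fail at 35°C and grow at 37°C, possibly because the cells raise their PI(4,5)P2. You are heating purified protein and then offering it liposomes of fixed composition. Nothing in the tube can make more lipid or mount a heat response, so there is no reason to search for a hidden window below 37°C.

1. Dilute every protein to the same concentration in the same buffer, since both can affect aggregation.
2. Heat separate wild-type aliquots for ten minutes each, from 40°C to about 65°C in 5°C steps. Keep a reference aliquot at 26°C.
3. Cool and clear the samples as you do now, then measure binding at 26°C with one batch of liposomes. Include a tube without liposomes so that precipitated protein is not counted as bound.
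4. Subtract that background, and divide the amount bound after heating by the amount bound in the reference. This gives the fraction of activity retained.
5. Challenge all variants at the highest temperature at which wild type retains most of its activity. Compare each with its own 26°C reference.
6. For those that lose binding, run a full series in replicate, and report the temperature at which half the activity is lost.

A lower midpoint means that the variant is more easily inactivated under your conditions. Poor binding even without heating is a separate defect and should be reported separately. If nothing loses activity at any temperature, the domain may be refolding as it cools, and an ordinary melting curve measured during heating will be more informative.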